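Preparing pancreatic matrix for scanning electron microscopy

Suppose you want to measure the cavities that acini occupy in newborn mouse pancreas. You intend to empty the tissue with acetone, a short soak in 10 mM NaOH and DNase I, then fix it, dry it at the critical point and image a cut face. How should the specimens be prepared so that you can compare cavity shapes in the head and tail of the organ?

A quick survey would report flattened cavities and broken walls as anatomy. Newborn mouse pancreas collapses during this extraction, mild as the alkali seems, and its basement membranes lose continuity. Fixation and careful drying come too late to prevent that.

Stabilize the specimen while its cells are still inside. Agitate it for 5 minutes at room temperature in 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7. This keeps the architecture and basement membranes visibly close to native, and the cells still come out.

Rinse in water now and between all the extraction baths. Give 2 hours in acetone, renewed after the first hour, then 10 mM NaOH until the piece is transparent, roughly 20 minutes. Finish with 500 U of DNase I for 2 hours at 37°C.

Drying can cause shrinkage of its own, so section a spare scaffold beforehand and compare its laminin and nuclear staining with intact pancreas. Take your cavity measurements from specimens crosslinked ahead of the acetone.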